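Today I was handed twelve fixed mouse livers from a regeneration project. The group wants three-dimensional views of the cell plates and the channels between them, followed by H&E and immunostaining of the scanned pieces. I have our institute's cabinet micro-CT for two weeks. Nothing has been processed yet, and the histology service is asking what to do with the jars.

I should pilot unstained paraffin before committing the batch, using a thin core, an overnight or longer scan, drift correction and phase retrieval. Routine scans can lose liver detail against wax, and experience elsewhere is inconsistent, so matching sections will be my check.

If I cannot follow sinusoids, I'll freeze-dry fixed pieces after acidifying, washing out salts, dehydrating in ethanol and snap-freezing. Air roughly triples the density step at protein boundaries. I could lose about 70% of the volume while largely keeping the architecture. After scanning dry, I'll rehydrate, embed and stain, testing each antibody against an ordinarily processed neighbour.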